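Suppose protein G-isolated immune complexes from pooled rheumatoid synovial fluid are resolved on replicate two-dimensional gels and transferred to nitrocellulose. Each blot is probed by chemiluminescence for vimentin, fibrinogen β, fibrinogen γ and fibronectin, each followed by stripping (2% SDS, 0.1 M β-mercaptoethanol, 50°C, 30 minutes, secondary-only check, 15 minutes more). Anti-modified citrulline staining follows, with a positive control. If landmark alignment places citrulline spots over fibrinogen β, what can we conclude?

My first thought is that this membrane has been through four detections before the citrulline stain, so leftover anti-fibrinogen antibody could produce exactly this overlap. It would have to survive SDS and reducing agent, escape the secondary-only check, and then remain recognisable after further stripping and the strongly acidic citrulline modification. With a clean check, I find that very unlikely. Repeated stripping probably does remove some protein, but that weakens spots without creating them. It makes me cautious about calling the other proteins negative, particularly since a fresh positive control would not reveal such losses.

Next I wonder whether something else occupies that position. Protein G recovers abundant IgG, whose heavy chain, at roughly 50 kDa, runs near fibrinogen β, at roughly 55 kDa, with an overlapping isoelectric range. To mislead me, though, it would have to stain and mimic the fibrinogen pattern. Heavy chain usually forms a broad smear, so discrete spots following the fibrinogen β charge train on the same membrane, across replicate gels, favour fibrinogen.

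I also consider that the stain recognises homocitrulline, which cyanate from urea buffers can generate. With fresh, unheated urea this should be minor, and substantial artificial carbamylation would label abundant proteins generally. Carbamylation in the patient cannot be strictly excluded, but fibrinogen is a well-established substrate of the deiminases in inflamed joints, making citrulline the likelier source.

I would conclude that the immune complex preparation from this pool contains fibrinogen β that is very probably citrullinated, making it a plausible autoantigen in those complexes. The overlap does not show that the antibodies bound through its citrulline residues, or how many patients contributed it. Mass spectrometry of the matching spots would confirm the identity and locate the modified residues.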